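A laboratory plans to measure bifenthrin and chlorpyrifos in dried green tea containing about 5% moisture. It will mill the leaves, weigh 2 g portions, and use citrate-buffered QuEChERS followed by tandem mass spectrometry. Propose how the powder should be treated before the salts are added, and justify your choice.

Model answer: QuEChERS ordinarily keeps one liquid phase and rejects another, so analytes attracted to the rejected phase read low. Vesicles made in oil-borne droplets similarly lose particular lipids, possibly into the oil. With tropane alkaloids in tea, adding water lowers the signal, probably because they are protonated and remain aqueous, so their extraction starts with acetonitrile alone.

That route of loss requires an analyte with an affinity for water. Bifenthrin and chlorpyrifos are uncharged at citrate pH and strongly hydrophobic, so they favour the acetonitrile. Customary hydration is appropriate, as it swells the leaf and releases residues. Add 10 mL of water, soak for about 30 minutes, and shake with 10 mL of acetonitrile before salting.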